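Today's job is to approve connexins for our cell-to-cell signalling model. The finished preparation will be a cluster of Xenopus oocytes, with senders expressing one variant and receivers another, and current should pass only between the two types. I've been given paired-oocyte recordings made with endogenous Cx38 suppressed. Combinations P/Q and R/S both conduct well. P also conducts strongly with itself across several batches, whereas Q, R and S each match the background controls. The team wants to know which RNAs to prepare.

P looks like a straightforward rejection. Is there any reason to hold on to it? I would hesitate if these proteins were headed for a mouse, because self-coupling in oocytes doesn't always show up in mammalian cells, and I would want mammalian recordings before abandoning a variant. But our finished preparation is made of oocytes. The measurements come from the very host we will use, and a clean result in HEK cells would do nothing to stop two neighbouring P oocytes from exchanging current.

So I'll read the data at face value. P's current recurs across batches and stands well above the controls, which rules out P/Q in its present form.

For R/S, I'll make the routine checks. Their current together shows that both proteins can reach the surface and function. I'll confirm that the self-pairings used comparable RNA amounts and that their confidence intervals exclude enough leakage to blur sender and receiver. If so, I'll ask for R and S RNA, and we'll keep the same Cx38 suppression in the cluster.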